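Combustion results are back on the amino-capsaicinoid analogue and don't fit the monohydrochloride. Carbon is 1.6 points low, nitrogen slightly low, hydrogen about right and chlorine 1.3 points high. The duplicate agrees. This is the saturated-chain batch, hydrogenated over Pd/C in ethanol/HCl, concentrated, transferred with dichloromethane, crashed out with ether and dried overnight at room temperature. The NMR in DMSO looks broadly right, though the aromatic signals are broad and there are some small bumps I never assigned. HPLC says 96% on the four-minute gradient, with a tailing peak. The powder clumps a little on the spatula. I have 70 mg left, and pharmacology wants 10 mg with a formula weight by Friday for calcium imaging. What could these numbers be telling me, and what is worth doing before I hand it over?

My best bet is retained dichloromethane or excess HCl, perhaps with a little water. For a salt of roughly 350 Da, only 0.1 equivalent of dichloromethane raises chlorine by about 1.7 points and lowers carbon by about 1. About 0.15 equivalent of extra HCl does much the same, and the clumping suggests moisture.

The possibility that matters for pharmacology is ring chlorination during nitro reduction in HCl. Around 15% of a chloro analogue would shift the analysis similarly, could hide under your tailing peak, and might have quite different activity, as halogenated capsaicinoids can be TRPV1 antagonists.

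Run LC-MS today on a shallow 20 minute gradient, looking for a 3:1 pair at +34 and +36. Use positive mode, since a simple chloride adduct gives the same pair in negative mode. Then use 5 mg for quantitative NMR in DMSO-d6 with a weighed standard and a 30 second delay. Dichloromethane appears at 5.76 ppm, and you can integrate those bumps too.

If there is no chloro analogue, dry the powder under high vacuum at 40 °C overnight, repeat the NMR assay, and supply the monohydrochloride formula weight alongside the measured effective weight for making stocks. If it is present, purify 30 mg by preparative HPLC and re-form the salt, or delay delivery. Reduce the next batch with acetic acid in place of HCl, and make the hydrochloride after filtration.

Either way, send preweighed, tightly capped aliquots so that moisture uptake doesn't skew their concentrations.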